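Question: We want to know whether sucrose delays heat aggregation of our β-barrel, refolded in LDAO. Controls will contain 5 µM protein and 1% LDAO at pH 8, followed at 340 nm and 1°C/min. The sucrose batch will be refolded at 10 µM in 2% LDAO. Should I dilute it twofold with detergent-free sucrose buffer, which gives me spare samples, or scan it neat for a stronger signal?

Best answer: Both options preserve the proportions of your control, but only one preserves its concentrations. When two ingredients push a measurement in opposite directions, doubling both leaves it unchanged only if their effects happen to cancel, and nothing about a ratio guarantees that.

Here protein promotes aggregation and detergent opposes it. The evidence is limited to one barrel in LDAO, but for that system the detergent wins, and the midpoint climbs as both rise from 0.5% to 2% LDAO. Extra micelles may keep partly unfolded molecules apart, even when micelles are already plentiful. Your neat sample would probably aggregate later without any help from sucrose, and you would give the sugar the credit.

So dilute, because a matched detergent-to-protein ratio doesn't make scans comparable. Run both arms at 5 µM, 1% LDAO and 1°C/min, after checking their folding by circular dichroism.

Before committing to those conditions, run two series without sucrose. Take protein from 5 to 25 µM at 1% LDAO, which should lower the midpoint. Then raise both together, from 2.5 µM in 0.5% to 20 µM in 4%, which should raise it, roughly linearly as far as 2%. You need both, since the first alone would suggest that concentrating a sample always makes it aggregate earlier.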